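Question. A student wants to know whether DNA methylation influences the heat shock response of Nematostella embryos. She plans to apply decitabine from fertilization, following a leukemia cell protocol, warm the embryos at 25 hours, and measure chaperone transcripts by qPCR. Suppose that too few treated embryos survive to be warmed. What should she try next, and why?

Model answer. Her reagent was chosen for its performance in a very different biological system. The gap between an effective dose and a harmful one can narrow or vanish in a new organism, and where it has vanished, dilution buys survival at the expense of the intended effect.

If she just lowers the decitabine dose, she may obtain living embryos with nearly intact methylation, see a normal heat response, and wrongly declare methylation irrelevant.

A chemical relative is no dependable escape, because cytidine analogs carry over poorly to invertebrate embryos. In Nematostella, decitabine, 5-azacytidine and zebularine are all highly toxic and only modestly demethylating, although zebularine is usable in the annelid Owenia. The reason for the difference is unknown. Her best candidate is the non-nucleoside DNMT1 inhibitor GSK-3484862, which cuts Nematostella methylation about sixfold without visible defects.

She should pilot it at 5 µM from fertilization to 25 hours, alongside zebularine for comparison and matched solvent controls. In at least three crosses, she should score development and measure methylation by shallow enzymatic methyl sequencing, then design the heat experiment around the loss she finds.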